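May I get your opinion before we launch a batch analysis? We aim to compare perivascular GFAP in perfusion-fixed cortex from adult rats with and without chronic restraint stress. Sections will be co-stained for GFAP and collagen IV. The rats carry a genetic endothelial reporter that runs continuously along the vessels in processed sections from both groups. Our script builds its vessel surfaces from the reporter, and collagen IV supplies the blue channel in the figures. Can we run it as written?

Yes. The concern with this pair of stains arises when collagen IV decides what counts as a vessel. In perfusion-fixed adult rat cortex, it very often stains weakly or fails altogether on GFAP-rich segments, even with pepsin retrieval, and a mask drawn from it leaves them out. Your surfaces come from a continuous reporter. A segment is therefore included whether or not it shows collagen IV, and whatever causes those gaps has no bearing on which vessels you score.

The ordinary workflow applies:

1. Code the slides so that whoever images and analyzes them is unaware of treatment. Stain stressed and control sections together.
2. Choose fields by a fixed sampling rule within the same cortical region and layers, without looking at GFAP brightness.
3. Acquire z-stacks over the same depth range with identical settings, avoiding saturation.
4. Generate the reporter surfaces, and inspect some overlays for routine segmentation errors such as merged neighbors or debris.
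5. Apply one GFAP thresholding rule and one contact distance throughout. Larger vessels have thicker walls between endothelium and astrocytes, so compare like calibers.
6. Calculate percentage coverage as 100 times the vessel surface with GFAP within that distance, divided by the total reporter-defined surface.
7. Pool fields within each rat, and compare the groups with the animal as the experimental unit.

Describe the outcome as GFAP coverage, since GFAP does not fill every astrocyte process. In the methods, say that the reporter defined the vessels and that collagen IV was used for display. If a figure includes a stretch where the blue channel fades, a short mention in the legend will keep readers from mistaking it for proof of lost basement membrane.

You have no need for another vessel label or a different perfusion. Launch the batch with the script as it stands.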